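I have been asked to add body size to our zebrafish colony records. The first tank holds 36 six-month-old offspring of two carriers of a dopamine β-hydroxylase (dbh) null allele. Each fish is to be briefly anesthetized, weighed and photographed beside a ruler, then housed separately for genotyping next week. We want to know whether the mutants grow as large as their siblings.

I won't be cutting anything, but the anesthetic itself matters here. About nine of these fish should be dbh−/−, and such adults often die after our usual 0.16 mg/ml tricaine, although they survive 0.08 mg/ml. They develop normally, so I cannot pick them out. If I waited for a death before diluting, I would probably lose a fish I needed.

The whole tank therefore gets the half dose from the outset. I'll mix 5 ml of buffered 4 mg/ml stock with 245 ml of system water. I'll take fish singly, allow extra time, and measure quickly once each has tipped over and stopped responding but still breathes regularly. Any that stay responsive can recover unmeasured while I consult our veterinarian. I won't strengthen the bath.

Each fish then goes straight into fresh water, with a gill flush if breathing falters.

This dose comes from one laboratory's fin-clipping experience and is not established for longer procedures. I'll record recovery times, inspect everyone tonight and tomorrow, and have any dead fish genotyped too.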